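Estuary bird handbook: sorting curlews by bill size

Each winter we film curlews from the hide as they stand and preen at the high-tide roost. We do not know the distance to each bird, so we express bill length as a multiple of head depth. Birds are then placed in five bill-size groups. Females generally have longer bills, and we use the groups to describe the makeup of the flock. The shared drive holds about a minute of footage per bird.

The bill points forward while head depth runs vertically, so turning toward the hide shortens the bill's image and barely alters the reference. Apparent length is true length times the cosine of the turn, and 25 degrees removes about 9%.

1. Step through the whole clip, even if the first profile looks excellent. This matters most, because a slight turn is hard to see without adjacent frames.
2. Measure where the head is upright and the bill is closest to perpendicular to your sight line, since that view loses the least length.
3. Retain birds without a usable view, grouping them broadly by eye where possible, because exclusions may favor one size.
4. Score a subset on both the first passable frame and the best one, since the error rate for our curlews is unknown. For each starting group, report the fraction reassigned and the mean signed shift with a bootstrap interval.
5. Merge groups that often exchange birds, because fewer boundaries mean fewer mistakes. For lone photographs, use broad groups and note that bills probably read short.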